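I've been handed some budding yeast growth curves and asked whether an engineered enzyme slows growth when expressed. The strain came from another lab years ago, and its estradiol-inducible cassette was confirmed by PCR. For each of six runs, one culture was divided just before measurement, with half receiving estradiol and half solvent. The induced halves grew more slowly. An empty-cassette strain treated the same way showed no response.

Could unrelated mutations explain this? They could if I were comparing separately maintained mutant and repaired stocks, and then I'd want both genomes sequenced. Here, each comparison comes from one freshly divided culture, so whatever the strain has accumulated is present on both sides. The empty cassette also controls for estradiol itself. I'll go ahead with the usual analysis, fitting log optical density against time during exponential growth and calculating the mean paired rate difference with its confidence interval. That estimates the cost of expressing the enzyme in this strain.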